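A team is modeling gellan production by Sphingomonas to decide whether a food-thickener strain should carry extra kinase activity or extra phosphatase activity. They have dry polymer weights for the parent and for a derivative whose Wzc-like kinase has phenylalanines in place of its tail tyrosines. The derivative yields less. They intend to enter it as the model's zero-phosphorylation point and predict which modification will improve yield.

The choice depends on the slope of yield against phosphorylation, so consider how yield arises in a simplified model.

Let p be the fraction of phosphorylated tails and c the fraction contacting a neighboring subunit. If contact requires a free tyrosine hydroxyl, then c = 1 − p. Write yield as Y = a + bc, where b can have either sign.

An intact, unphosphorylated tail gives Y = a + b. Full phosphorylation gives Y = a. Phenylalanine lacks the hydroxyl, so it also gives c = 0 and Y = a. Plotting that mutant at p = 0 therefore reverses the slope.

It follows that p must be varied with the tyrosines retained. Lower it by changing the Walker A lysine to alanine, and raise it by deleting the phosphatase. Combine the mutations, which should reproduce the inactive kinase's yield. Weigh the polymer, and blot for kinase abundance and phosphotyrosine.

If yields rank inactive kinase above parent above deletion, pursue less phosphorylation. The opposite order favors more. The contact mechanism is inferred from related proteins, and these strains cannot exclude effects through other kinase targets.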